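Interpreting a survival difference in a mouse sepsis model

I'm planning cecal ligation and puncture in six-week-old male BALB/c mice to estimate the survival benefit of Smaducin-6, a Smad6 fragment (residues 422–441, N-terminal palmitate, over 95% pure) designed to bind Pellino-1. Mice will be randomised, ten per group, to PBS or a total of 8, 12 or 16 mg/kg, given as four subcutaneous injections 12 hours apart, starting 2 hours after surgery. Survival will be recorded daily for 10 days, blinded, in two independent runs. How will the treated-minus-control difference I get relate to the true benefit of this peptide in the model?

Your difference should be an essentially unbiased estimate of the peptide's true ten-day survival benefit at each dose, although chance could put it well above or below that value.

Randomisation balances the animals and, provided the surgeon is unaware of allocation, the severity of surgery. Blinded assessment protects the outcome, and PBS on the same schedule matches the handling and injected fluid.

You might wonder whether the palmitate or the peptide's general chemistry could affect survival independently of Pellino-1. For that to bias your estimate, the effect would have to come from something other than the treatment you are evaluating. The lipid is part of Smaducin-6, so anything it contributes belongs to the benefit of giving that molecule. A scrambled palmitoylated peptide would address sequence dependence, but PBS is the right comparator for your question.

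Precision is the practical limit. With ten mice per group, each death shifts survival by ten percentage points. Combining both runs gives twenty per group and, at intermediate survival rates, a 95% interval of roughly ±25 to 30 points. A rise from 20% to 70% would therefore be convincing, whereas a 15-point gain would remain unresolved, and neighbouring doses may fall out of order by chance.

Report all three differences with confidence intervals, since the best-looking dose alone would tend to overstate the benefit, and compare the curves by log-rank test stratified by run, allowing for the three comparisons.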